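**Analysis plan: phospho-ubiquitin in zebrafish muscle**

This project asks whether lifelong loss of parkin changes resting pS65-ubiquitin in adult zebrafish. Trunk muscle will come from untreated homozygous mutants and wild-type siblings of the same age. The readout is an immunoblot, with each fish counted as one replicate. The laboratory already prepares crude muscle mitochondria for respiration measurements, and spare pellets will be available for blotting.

A quick comparison of the spare pellets could report no genotype effect because the marked organelles had been thrown away. In parkin-null flies, such preparations miss much of the pS65-ubiquitin, probably because the enlarged, damaged mitochondria bearing it separate abnormally. Whether fish behave similarly is uncertain, so we will test this.

The primary outcome will come from unfractionated muscle. We will homogenise one portion directly in cold RIPA with protease and phosphatase inhibitors, allowing membranes to dissolve before any centrifugation. We will blot 30 µg per fish and compare genotypes on lane signal divided by total-protein stain. Sensitivity to USP2 digestion will define specific signal.

An adjacent portion will be fractionated. For both genotypes, the debris, mitochondrial pellet and every supernatant will be run next to the direct lysate. Pellet measurements will be admitted only if they reproduce the contrast in that lysate. ATP5A yield will not count as validation, since damaged organelles may lack the marker. If the preparations disagree, we will immunostain muscle sections for evidence that does not depend on extraction.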